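Why should more detector make a test strip fainter? When one antibody both labels a target and captures it at the test line, the labelling copies arrive first. In excess, they probably fill the sites needed for capture. A good binder can thus look poor because something else has taken its partner.

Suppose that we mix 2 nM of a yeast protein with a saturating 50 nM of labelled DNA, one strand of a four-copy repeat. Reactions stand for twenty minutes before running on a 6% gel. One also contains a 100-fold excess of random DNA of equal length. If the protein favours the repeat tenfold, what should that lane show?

Here too, two binders depend on one small pool, and numbers can outweigh fit. The protein corresponds to the strip's target, and random DNA to the surplus detector. The signal remaining is about 1/(1 + 100/10), or 9%, so a selective protein will look indiscriminate.

Lowering the competitor is only a partial remedy, because the best target may be the complementary strand, which was never offered. Before calling the protein nonspecific, measure binding directly to each strand, the duplex, and scrambled controls of matching length and composition. Use surface plasmon resonance, starting with twofold protein steps from 50 to 800 nM, and report ratios of apparent dissociation constants.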